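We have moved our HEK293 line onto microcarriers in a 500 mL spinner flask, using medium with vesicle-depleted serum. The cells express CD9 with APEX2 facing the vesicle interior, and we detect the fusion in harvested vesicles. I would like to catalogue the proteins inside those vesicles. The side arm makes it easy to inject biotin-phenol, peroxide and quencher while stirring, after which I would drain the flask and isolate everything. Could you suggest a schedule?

Drain the medium before adding any reagent, and run the reaction on pelleted vesicles. A spinner leaves them dispersed among cells and medium just as a dish does, so you risk well-labelled cells and no detectable vesicle signal. Dilution is the suspected reason, although peroxide consumption or radical quenching could contribute. Concentrating the harvest after the reaction will not repair it.

Harvest at about 48 hours and let the carriers settle. Spin the medium at 300 × g for 10 minutes and 2,000 × g for 20 minutes, reduce its volume about tenfold by ultrafiltration, and collect the vesicles by polymer precipitation. Cover the undisturbed pellet with 500 µM biotin-phenol for 30 minutes, then add H2O2 to 1 mM for one minute. Stop and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, and lyse in RIPA containing those quenchers.

This advice rests on qualitative blots from dish cultures, so pilot it. Prepare a second pellet without peroxide, and proceed to proteomics only if the treated one gives a clearly stronger streptavidin smear.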